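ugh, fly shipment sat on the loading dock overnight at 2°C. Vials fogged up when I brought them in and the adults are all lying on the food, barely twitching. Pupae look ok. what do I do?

They're most likely in chill coma, and there's a good chance most will recover. Melanogaster usually survives a night at 2°C, and the fog is just condensation.

- Lay the vials on their sides now, gently tapping the adults onto the dry wall so they don't stick or drown.
- Leave them at room temperature, away from heaters, and skip the CO2 today.
- Replace any soaked plugs and wick up pooled water with a tissue.
- Once the adults are walking, tip them onto fresh, room temperature food with a few grains of dry yeast.

Expect them to stand within a few hours, but give them until tomorrow before writing any off. Chilling can reduce fertility for a while, so flip again after two or three days and look for larvae within a week.

Keep all the original vials at 22 to 25°C, in your usual mite quarantine. The pupae and larvae are your backup, although cold damage may only show when they fail to eclose. Healthy pupae should emerge within about a week, and a few flies of each sex will restart a stock.

Send the supplier a photo today, and request replacements for any line with no larvae or new adults after ten days. Use the next generation for experiments, since cold exposure can affect physiology and behaviour.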